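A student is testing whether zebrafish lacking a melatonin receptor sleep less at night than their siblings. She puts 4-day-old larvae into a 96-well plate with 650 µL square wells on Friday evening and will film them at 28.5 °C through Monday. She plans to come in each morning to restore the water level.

**What does her morning routine fail to prevent?**

Salts still concentrate between visits, by a factor of 1/(1 − f) when a fraction f evaporates. Each refill then dilutes them suddenly. These swings may explain the reportedly weaker behavior in open plates, though this is untested.

**What should she do instead?**

She should seal full wells with optical adhesive film for the whole recording. Larvae tolerate this despite concerns about oxygen. She can check that controls remain lively on Monday.

**Which wells must she exclude?**

She must exclude any with leaks or trapped bubbles, which can disrupt tracking, so she needs extra larvae.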